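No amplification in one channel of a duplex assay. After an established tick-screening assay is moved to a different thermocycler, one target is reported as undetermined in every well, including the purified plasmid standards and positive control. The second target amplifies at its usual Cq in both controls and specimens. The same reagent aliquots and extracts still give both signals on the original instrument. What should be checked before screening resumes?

Check first that the new instrument is reading the right channel for that probe's dye. A wrong reporter assignment or an uncollected channel is the likeliest cause, since the reagents work elsewhere and even the plasmid standards fail.

Start with the raw or multicomponent traces from the failed run. A rising curve means the problem is in the analysis, whereas a flat or absent trace points to acquisition, optics or cycling. Then work through these:

1. Check the dye and target assignments against the probe's tube label, and confirm that the channel is read during annealing/extension. Many instruments store all channels, so correcting the assignment may recover the run.

2. Check the analysis settings. Set the passive reference to match the master mix, or to none if it has no reference dye, especially if the missing probe uses ROX or Texas Red. Reset any imported threshold and baseline, because fluorescence scales differ between machines.

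3. Confirm that the instrument has the right filter and a current calibration for the dye. Calibrate it if necessary, or reorder the probe with a supported dye well separated from the other reporter. If a dye calibration plate also gives no signal in that channel, call for service.

4. Compare the cycling programs, including ramp rates and fast mode. One target may tolerate a shorter or hotter annealing step that the other cannot. Match the original program, then try a gradient of about 3 °C either side if needed.

If the traces don't settle it, run the failed positive control on a 2 to 3% agarose gel, away from the setup area. The missing target's band means detection failed, and no band implicates cycling. Use a singleplex reaction if the amplicons are similar in size.

Before resuming, run standards, no-template controls and 10 to 20 known extracts, including weak positives, on both machines. Look for matching calls and detection limits, 90 to 110% efficiency, and no bleed-through in single-target controls. Meanwhile, screen on the original instrument and treat the affected results as invalid.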